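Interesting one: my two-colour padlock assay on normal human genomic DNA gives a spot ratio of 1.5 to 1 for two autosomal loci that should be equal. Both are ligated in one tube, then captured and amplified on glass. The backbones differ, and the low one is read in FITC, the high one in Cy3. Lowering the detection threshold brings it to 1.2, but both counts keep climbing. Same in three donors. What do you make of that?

My bet is that you're undercounting FITC spots, since that dye is dimmer, bleaches faster and has more background. A true abundance difference shouldn't shrink with threshold, and three matching donors argue against copy number variation. Without a plateau, though, 1.2 isn't trustworthy either, as you may be adding noise.

Check spot shape too. On streptavidin glass, products can spread into faint, irregular patches that get missed or counted twice. If yours do, try 15% PEG 4000 during amplification for brighter, rounder spots.

Swap the dyes between the detection oligos, and run a no-ligase control through the same thresholds. If the deficit follows FITC, replace it with Atto 488 or a far-red dye and increase exposure until counts plateau.

If it stays with the locus, dim spots suggest poor detection or amplification of that backbone, so exchange backbones. Bright but fewer spots suggest weaker ligation or capture, so check phosphorylation or move the target site. A small, stable residual bias can be normalised against your donors.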